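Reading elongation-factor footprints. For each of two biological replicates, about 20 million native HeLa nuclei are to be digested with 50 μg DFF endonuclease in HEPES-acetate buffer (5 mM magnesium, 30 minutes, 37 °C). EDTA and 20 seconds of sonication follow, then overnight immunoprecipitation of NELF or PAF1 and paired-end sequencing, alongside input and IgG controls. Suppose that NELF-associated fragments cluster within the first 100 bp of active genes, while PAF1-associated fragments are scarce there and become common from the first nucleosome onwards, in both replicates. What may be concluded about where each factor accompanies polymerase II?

Since the nuclei aren't crosslinked, I would first ask whether the complexes survive digestion. DFF is a bulky nuclease that makes double-strand cuts in exposed DNA, and it does not digest the nascent RNA. Engaged polymerase II grips its RNA-DNA hybrid very stably and shields the DNA within it, so cutting on either side should release it intact. Without added nucleotides, it should also stay essentially where it was. To create your pattern, digestion would have to strip PAF1 selectively near promoters and NELF selectively downstream. General damage would instead reduce recovery, and the promoter-proximal NELF signal shows that complexes survive just where PAF1 is scarce.

The other concern is that factors may dissociate during the overnight immunoprecipitation, or that PAF1 is recovered more readily when polymerase abuts a nucleosome. That could affect relative peak heights, so scarcity doesn't establish complete absence. It is unlikely to explain the whole separation, however, because NELF and the PAF1 complex bind polymerase in mutually exclusive ways, making this the pattern their structures would predict. Enrichment over input and IgG also guards against simply mapping abundant nucleosomal fragments.

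You can reasonably conclude that NELF accompanies promoter-proximal paused polymerase, while PAF1 is mainly associated with polymerase that has reached the first nucleosome and moved beyond it. This supports an exchange of factors around pause release and entry into that nucleosome. Plot fragment length against position, because polymerase-sized fragments and longer polymerase-plus-nucleosome fragments will locate the transition better than midpoints alone. These are population averages, so they don't show the order of exchange on an individual polymerase or that PAF1 causes release, and signal heights from the two antibodies can't be read as relative occupancy.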